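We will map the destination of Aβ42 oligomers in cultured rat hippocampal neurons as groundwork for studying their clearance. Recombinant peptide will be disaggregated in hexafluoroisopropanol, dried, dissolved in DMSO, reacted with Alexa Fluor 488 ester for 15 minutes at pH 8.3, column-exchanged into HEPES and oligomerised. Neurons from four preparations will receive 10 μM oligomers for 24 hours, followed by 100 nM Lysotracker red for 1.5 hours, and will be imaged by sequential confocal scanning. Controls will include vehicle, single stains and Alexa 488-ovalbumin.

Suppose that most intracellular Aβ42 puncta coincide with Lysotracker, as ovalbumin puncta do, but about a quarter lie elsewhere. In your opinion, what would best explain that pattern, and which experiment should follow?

Alexa Fluor 488 ester couples to the N-terminus and two lysines of Aβ42, and it stays fluorescent across the pH range of the endocytic pathway. Lysotracker accumulates only in sufficiently acidic compartments. A green punctum without red therefore marks peptide somewhere that is not strongly acidic, which can still be within the endolysosomal system.

Could the dye itself be sending some peptide elsewhere? It adds roughly 0.5 kDa to a 4.5 kDa monomer, but a 15-minute reaction probably labels only some subunits, and the cell encounters a much larger assembly. To create a new destination, the dye would need to act as a sorting signal or help the peptide enter membranes. Alexa 488 is charged, hydrophilic and membrane-impermeant, and the ovalbumin carrying it reaches acidic compartments normally. Rerouting by the label is an unlikely explanation for a quarter of the puncta.

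The best reading is that the oligomers are endocytosed and delivered mainly to late endosomes and lysosomes. The remainder most likely lies in less acidic vesicles on the same route, as expected after prolonged loading, when surface-bound peptide is still entering. Some could also be in lysosomes that have lost acidity after 24 hours with 10 μM Aβ42.

A pulse-chase with compartment markers would distinguish these possibilities. Load as before, wash, and examine sister cultures at about 0, 2, 6 and 24 hours, with ovalbumin in parallel. Image Lysotracker live, and stain fixed cultures for EEA1, Rab7 and LAMP1, treating each of the four preparations as one replicate.

If the outlying puncta are in transit, they should lose EEA1 and become Lysotracker-positive during the chase. A persistent Lysotracker-negative fraction, despite nearly all the peptide lying within LAMP1-positive vesicles, would instead point to impaired acidification. The same series will help you choose time points for the clearance work.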